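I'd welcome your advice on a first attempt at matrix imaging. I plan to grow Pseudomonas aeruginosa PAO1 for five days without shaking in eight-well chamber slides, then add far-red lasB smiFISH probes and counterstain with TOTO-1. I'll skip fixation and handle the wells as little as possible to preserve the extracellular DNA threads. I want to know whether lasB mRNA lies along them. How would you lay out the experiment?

What catches my eye is that the threads will be intact when the probes arrive. In mature static PAO1 biofilms, such threads show no lasB signal, whereas partly digested ones label. Cutting the DNA probably uncovers mRNA complexed with it.

Start by giving your test wells bovine pancreatic DNase I at 0.1 mg/mL for 30 minutes at 37°C. This brings about a fivefold rise in probe intensity. The threads may look fainter and more broken, but you will still see them.

Rinse, equilibrate for 15 minutes at 22°C in fresh 40% formamide in 1× SSC, and leave overnight at 37°C with probes pre-annealed to their fluorescent FLAPs. After washing, apply 2 µM TOTO-1 for 15 minutes. Set contrast on the threads, ignoring bright dead cells.

Sense-strand probes will check for binding to the gene's own DNA. If they label about as strongly as the antisense set, you can't report mRNA. Allocate four wells to digestion with antisense probes, two to digestion with sense probes and two to undigested references, and image all eight identically.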